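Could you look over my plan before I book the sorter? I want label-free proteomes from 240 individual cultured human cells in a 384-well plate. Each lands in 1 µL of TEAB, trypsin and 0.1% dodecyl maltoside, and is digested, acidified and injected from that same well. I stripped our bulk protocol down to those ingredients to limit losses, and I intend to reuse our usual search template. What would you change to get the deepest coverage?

The main change is to restore reduction while still omitting alkylation. Your stripped-down recipe is likely to lose nearly all cysteine peptides to disulfides and oxidation. Dithiothreitol (DTT) in the mix keeps them reduced through digestion, and your acid protects them afterward. That could yield 15–20% more precursors and 5–10% more proteins with no extra pipetting.

Start with freshly made 100 mM TEAB, pH 8.5, containing 1 mM DTT and 3 ng/µL trypsin. Include 1.5 ng/µL Lys-C for more complete cleavage. You can probably lower the detergent to 0.01%, which limits buildup in the LC.

Digest the sealed plate at 50 °C for two hours, then immediately bring it to about pH 2 with 3 µL of 0.5% TFA per well. Keep it cold.

Edit that template too. It probably fixes carbamidomethylation on cysteine, whereas yours will be unmodified.

Not every lab sees a benefit, so pilot this first. Put size-matched cells with and without DTT on one plate, shuffle the injections, and count cysteine and total precursors without match-between-runs or multi-cell references.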